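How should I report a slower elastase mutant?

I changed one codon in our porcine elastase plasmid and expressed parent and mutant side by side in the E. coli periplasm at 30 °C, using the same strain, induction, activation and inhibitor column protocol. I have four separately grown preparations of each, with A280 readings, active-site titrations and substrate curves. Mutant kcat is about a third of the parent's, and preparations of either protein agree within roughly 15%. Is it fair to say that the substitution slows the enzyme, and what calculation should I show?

Best answer: Compare the gap between the proteins with the scatter among their independent preparations. A threefold drop against roughly 15% scatter is convincing, so yes, you can attribute it to the substitution.

Such a claim runs into trouble when a disulphide-rich protease and its mutant come from differently coded genes or different expression temperatures. Either can change apparent kcat severalfold, and an inhibitor column may not remove the difference. You changed one codon in one plasmid and produced both proteins together, so that confounding is absent. The standard analysis will do.

1. Fit each preparation's initial rates separately to v = Vmax[S]/(Km + [S]), and inspect the residuals. Should the rates turn downward at high substrate, use v = Vmax/(1 + Km/[S] + [S]/Ki) instead.
2. Confirm that Km lies well below your highest substrate concentration, and below Ki if you fitted one. Otherwise kcat and Km are hard to separate, and kcat/Km deserves the emphasis.
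3. Divide each Vmax by that preparation's titrated site concentration in the assay to obtain kcat. Tabulate Km, kcat/Km and the active fraction, which is titrated sites over total enzyme, beside it.
4. Take the natural logarithm of the eight kcat values. Subtract the parent mean from the mutant mean, and calculate a 95% Welch interval for that difference. Your sample size is four per protein, however many wells you read.
5. Exponentiate the difference and its limits to give the mutant-to-parent ratio and its interval. Do the same for kcat/Km.
6. Plot all eight values so that readers can see the separation, and give the construct, expression conditions, substrate and assay buffer in your methods.

You can then write that the substitution lowers turnover about threefold on this substrate under your conditions. The preparations you already have support that statement, and nothing needs recloning.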